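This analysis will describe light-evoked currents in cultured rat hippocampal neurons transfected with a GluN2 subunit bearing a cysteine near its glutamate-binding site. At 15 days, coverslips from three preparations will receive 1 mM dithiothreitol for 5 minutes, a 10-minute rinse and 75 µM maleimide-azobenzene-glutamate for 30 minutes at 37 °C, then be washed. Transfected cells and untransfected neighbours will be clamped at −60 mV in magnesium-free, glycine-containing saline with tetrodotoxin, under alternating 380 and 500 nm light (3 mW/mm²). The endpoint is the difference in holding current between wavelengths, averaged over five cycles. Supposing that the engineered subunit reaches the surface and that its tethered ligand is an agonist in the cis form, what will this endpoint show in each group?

Let's start with the switch. Dithiothreitol frees the engineered cysteine, the rinse removes reductant that would consume maleimide, and the ligand attaches beside the binding site. At 380 nm we drive it mostly to cis, and at 500 nm mostly back to trans. The subunit assembles with native GluN1, glycine fills the co-agonist site, and there is no magnesium block, so cis should open channels. With reversal near 0 mV, the current at −60 mV is inward.

Could the neighbours respond too? Maleimide will label native surface thiols, including some exposed by reduction. To produce a photocurrent, however, the glutamate must be tethered at the right distance and orientation from a binding site, which incidental labelling is unlikely to achieve. Free ligand has been washed away, and tetrodotoxin prevents transfected cells from driving their neighbours through spikes.

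We should also ask whether the pretreatment distorts the signal. Reduction potentiates NMDA receptors, and ambient glutamate can give a standing current in this saline. Those effects could change the amplitude and baseline, but the wavelength-independent part drops out when we subtract. To erase the response, ambient glutamate would need to occupy most of the receptors, which is unlikely in a washed, perfused culture.

Finally, is the light adequate without causing artefacts? At 3 mW/mm², we expect switching in roughly tens to hundreds of milliseconds, so epochs of a few seconds will suffice. Heating at this intensity should be too small to rival a receptor current.

So we expect transfected neurons to show extra inward current at 380 nm that reverses at 500 nm and repeats over the five cycles. Taking 380 minus 500, the endpoint will be negative, roughly tens to a few hundred picoamperes depending on expression and labelling. Untransfected neighbours should give a difference near zero.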